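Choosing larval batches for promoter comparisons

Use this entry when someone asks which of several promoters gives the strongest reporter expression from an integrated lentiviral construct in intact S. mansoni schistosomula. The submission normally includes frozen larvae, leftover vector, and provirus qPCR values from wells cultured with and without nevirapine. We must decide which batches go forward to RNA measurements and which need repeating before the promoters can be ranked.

The nevirapine was given to intact larvae, where antiretrovirals may leave the provirus signal unchanged despite integration. Requiring a drop could therefore eliminate every good batch.

1. Expect similar treated and untreated values, even though nevirapine needs no activation. Support for this default is limited, so log the values as exploratory.
2. Expose fresh larvae to each DNase-treated stock, either active or heated at 65°C for two hours, at equal doses. Require near-background early and late cDNA in the heated group at 24–48 hours, and clearly more provirus with active vector. This comparison avoids relying on drug delivery.
3. Sequence junctions from the submitted larvae, because heating cannot exclude DNA carried by intact particles. Require the vector end and at least 30 uniquely mapped host bases at mapping quality 30. Remove duplicates and merge sites within 250 bases to avoid overcounting.
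4. List direct joins between the vector's terminal CA and host DNA separately. Expect roughly one in ten, and remember that the others may include artifacts.
5. Advance batches with both heat-sensitive signal and direct joins. Rank promoters only after measuring RNA, because integration does not establish expression.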